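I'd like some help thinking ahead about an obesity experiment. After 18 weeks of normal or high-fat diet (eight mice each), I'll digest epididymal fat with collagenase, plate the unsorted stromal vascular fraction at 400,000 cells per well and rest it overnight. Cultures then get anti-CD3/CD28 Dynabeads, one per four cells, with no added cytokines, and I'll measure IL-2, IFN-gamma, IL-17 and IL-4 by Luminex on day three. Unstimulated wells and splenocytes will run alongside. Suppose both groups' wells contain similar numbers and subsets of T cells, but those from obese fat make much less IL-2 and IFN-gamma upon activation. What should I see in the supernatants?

You should see much less IL-2 and IFN-gamma in the bead-stimulated supernatants from obese fat than in those from lean fat. Unstimulated wells should contain little of either, so the lean cultures will show a strong rise over background and the obese cultures a blunted one. IL-17 and IL-4 need not follow, and your premise does not predict their direction.

Because the fraction is unsorted, it is reasonable to ask whether other cells could supply these cytokines. The beads, however, signal through CD3 with CD28 costimulation, and macrophages, preadipocytes and endothelial cells lack the CD3 receptor complex. Activated T cells will be overwhelmingly the source of IL-2. NK cells may add some IFN-gamma, but that would largely be secondary to T cell activation and would tend to follow the same difference. To erase it, bystanders would have to make a large amount specifically in the stimulated obese wells, which is unlikely with no added cytokines. Any spontaneous release will show in your unstimulated wells.

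With similar T cell numbers and subsets, the lower concentrations therefore reflect a weaker response per T cell plated. Compare the groups using each mouse's stimulated value minus its unstimulated value. The splenocytes will tell you how far the defect extends: similar responses in both diets would point to a problem local to fat, while a parallel drop would suggest a systemic one.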